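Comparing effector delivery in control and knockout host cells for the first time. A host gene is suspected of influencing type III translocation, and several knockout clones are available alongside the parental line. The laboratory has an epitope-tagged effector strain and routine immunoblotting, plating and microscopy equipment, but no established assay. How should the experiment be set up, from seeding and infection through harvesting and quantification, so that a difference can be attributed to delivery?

I would use a protease protection assay, which removes extracellular effector before selective host cell lysis. Compare the parent with two or three clones, including uninfected wells and a translocon mutant that still secretes the tagged effector.

Seed six-well plates to reach equal densities, around 80% confluence, in antibiotic-free medium, and count a spare well per line. Pilot multiplicities of 10 and 50 for one, two and three hours, choosing conditions before signal plateaus or cells detach.

Wash with PBS, digest with 250 µg/mL proteinase K for 15 minutes at room temperature, and stop with 2 mM fresh PMSF. Pellet the cells, including any released by digestion, and lyse for 15 minutes on ice in 100 µL of 0.1% Triton X-100 with inhibitors. Spin out bacteria and blot the supernatant for the tag, tubulin and a bacterial cytoplasmic marker such as RpoA. The marker and translocon mutant signal should be essentially absent. If digestion damages the cells, try trypsin.

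Plate washed parallel wells for cell-associated bacteria, since altered attachment can mimic altered translocation. So can altered uptake, because effector secreted by internalized bacteria also escapes digestion. Plating pools both populations, so count them separately on matched slides, staining external bacteria before permeabilization and all bacteria afterwards in a second color. Quantify effector relative to tubulin within a linear dilution series, across three independent experiments.

A consistent change across clones, with equal attachment, similar or negligible uptake and rescue by re-expression, implicates the gene in translocation. If signal follows internal counts, the gene may affect uptake instead. To exclude altered effector stability, stop delivery with antibiotics and compare decay.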